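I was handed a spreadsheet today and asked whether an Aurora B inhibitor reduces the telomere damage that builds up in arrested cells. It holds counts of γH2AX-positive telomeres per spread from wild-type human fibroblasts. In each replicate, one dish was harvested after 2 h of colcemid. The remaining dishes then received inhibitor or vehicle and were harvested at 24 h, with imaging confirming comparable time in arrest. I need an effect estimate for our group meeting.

The foci on a spread come from two sources, since some enter mitosis with the cell and others appear once arrest has lasted about four hours. A 2 h harvest ordinarily captures only the first kind.

Could anything here have moved that onset earlier? I would worry if these cells carried a TRF2 substitution, because some apparently shorten the delay. I would then need untreated interphase counts for each allele, and normal nuclei with elevated early spreads would point to accelerated mitotic deprotection. But these fibroblasts are wild type, and the baseline dish was collected before any inhibitor went in. I can treat its count as inherited damage.

For each replicate, I will subtract the 2 h mean from each of the two 24 h means to get the gain under vehicle and the gain under inhibitor. The effect is the inhibitor gain minus the vehicle gain, with a negative value meaning less damage. I will present both gains and their paired difference, with a confidence interval across replicates. The spreadsheet already has everything I need.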